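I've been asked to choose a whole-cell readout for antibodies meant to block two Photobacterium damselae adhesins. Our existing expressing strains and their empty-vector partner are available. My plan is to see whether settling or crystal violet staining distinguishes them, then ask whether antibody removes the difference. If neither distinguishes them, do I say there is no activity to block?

I should first roll intact pellets from density-matched cultures, without antibody, and follow supernatant OD600 for two hours. Two adhesins each delay pellet dispersal in one strain of this species, possibly others, while settling and staining register nothing. My original plan could miss a usable signal.

I'll resuspend completely afterward to check that totals agree, and record any lag as resistance to dispersal, since I won't know what holds the pellet. Whether antibodies reverse it needs its own test. If the lag repeats, I'll pilot them in this assay against an irrelevant antibody.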